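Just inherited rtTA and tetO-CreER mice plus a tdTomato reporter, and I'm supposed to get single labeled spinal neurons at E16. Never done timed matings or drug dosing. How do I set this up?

You'll need both drugs: doxycycline induces CreER, and a low tamoxifen dose sets how sparse the labeling is. Start dox early, because an idle tetO promoter can lose inducibility during development, probably through silencing, and more tamoxifen won't compensate. First confirm that your rtTA driver is active in embryonic spinal cord, and get dosing approval and gavage training.

- Breed males carrying rtTA and tetO-CreER to homozygous reporter females. With unlinked, hemizygous transgenes, a quarter of embryos get all three.
- Pair in late afternoon and check plugs early each morning, counting noon that day as E0.5. A gain of about 2 g by E10.5 suggests pregnancy.
- Give dox from about E3, before pregnancy shows, to E12.5 at 2 mg/mL in 5% sucrose, in dark bottles changed every two or three days. Chow at 625 mg/kg is easier if available. This early start applies to retina with both transgenes at Rosa26 and may not matter for your lines, so also pilot an E8.5 start.
- Gavage tamoxifen in corn oil once at E11.5, piloting 0.1, 0.3 and 1 mg in separate dams. Dose later if your driver comes on later.
- Collect at E16.5, genotype each embryo, and fix dissected cords in 4% paraformaldehyde for two to four hours at 4°C. Use cleared cords or thick sections to preserve arbors.

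Include a dox-only litter, since leak alone sometimes gives ideal sparseness. If cells overlap, cut tamoxifen threefold. If none appear, check the dox start date and stain for RFP and Cre before raising it. For tighter timing, use 4-hydroxytamoxifen.

Allow two or three dams per condition, because plugs don't guarantee pregnancy.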